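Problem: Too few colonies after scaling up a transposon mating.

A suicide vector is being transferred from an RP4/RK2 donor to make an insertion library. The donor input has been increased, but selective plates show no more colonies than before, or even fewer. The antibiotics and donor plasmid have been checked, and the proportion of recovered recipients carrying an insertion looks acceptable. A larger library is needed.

Likely cause: Recipients may be dying from repeated conjugation, known as lethal zygosis. Standard delivery vectors omit the entry-exclusion function that normally limits this, so adding still more donors can deepen the loss. Proportions calculated from survivors miss it.

Main remedy: Build trbK, the RP4 exclusion gene, into the transposon with a promoter and ribosome-binding site that the recipient recognises. Expression confined to the donor will not help. If insertions must be neutral, test backbone placement alongside it, as that arrangement remains unproven.

Confirmation: Prepare three matings per vector, original and modified, at 1:1, 10:1 and your working ratio. Keep time and recipient numbers equal, and include recipients alone. Counterselect donors, then divide each viable count by the recipient-only count. A donor-dependent drop rescued by trbK supports the diagnosis. Adopt the condition with the highest absolute number of edited cells.

If yield stays low: Check whether restriction or CRISPR defences destroy the incoming DNA. Protection is not established for every host, so reduce donor load or contact time if killing continues. Where survival is already good, expect little from trbK and tune transposase expression.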